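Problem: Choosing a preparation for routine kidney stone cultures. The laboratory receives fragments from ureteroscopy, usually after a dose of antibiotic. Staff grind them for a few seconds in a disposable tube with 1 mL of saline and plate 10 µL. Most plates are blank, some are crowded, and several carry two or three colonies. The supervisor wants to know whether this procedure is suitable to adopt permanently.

Switch to a single short cycle of bead beating. Put the weighed fragment in a reinforced tube with metal beads and 1 mL of sterile buffer, and run it for 15 seconds at about 8,000 rpm, or the shortest time that gives a slurry on your instrument. Plate 10 µL each on blood and MacConkey agar, and incubate at 37°C in 5% carbon dioxide for 48–72 hours.

The plates with two or three colonies are the warning. They represent only 200–300 CFU/mL, and similar stones will give no colonies if a few more cells stay inside the grit. Quick grinding can lose around a quarter of positives, while a short beating seems to kill too few cells to offset the better release. Crowded plates offer no reassurance, since those stones usually grow either way.

The size of the benefit is uncertain, and thorough grinding might reduce it. To verify it, randomize portions of equal mass to each preparation and count the disagreements in each direction. Check added positives against processing blanks and the patient's urine isolates.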